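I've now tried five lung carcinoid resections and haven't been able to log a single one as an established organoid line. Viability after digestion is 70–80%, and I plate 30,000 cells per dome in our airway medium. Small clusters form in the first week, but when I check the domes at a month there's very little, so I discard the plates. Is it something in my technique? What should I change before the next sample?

Your technique is probably fine, given that viability and early cluster formation. Most likely you're discarding them too soon. Lung carcinoids grow very slowly, often needing months before a first passage, and many never become long-term lines even in experienced hands. Keep the next plates for at least three to six months, feeding once or twice weekly and re-embedding without splitting when the gel deteriorates.

Medium is my second suspect. Standard airway medium lacks EGF, which some lung carcinoids need, so compare yours with and without 50 ng/mL EGF. It also favours normal airway cells, so watch for fast-growing cystic organoids and confirm anything that expands with synaptophysin or chromogranin A.

Third, you may be losing cells along the way. Digest only to small fragments, keep the density high, include 10 µM Y-27632 and check spent medium for clusters shed from softening domes. Look over the whole well floor before feeding, too. Phaeochromocytoma cells can migrate out and form organoids outside the dome, though I don't know whether carcinoids do.

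To tell these apart, photograph the same fields weekly. Bright, intact clusters that barely change need time, clusters that darken and fragment point to the medium or overdigestion, and healthy ones that vanish from the well are probably being aspirated. At a month, stain one well with calcein AM and propidium iodide before giving up on anything.

Cryopreserve some fragments from each resection and note its Ki-67. If low-grade tumours survive without expanding, they can still serve for short-term experiments.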